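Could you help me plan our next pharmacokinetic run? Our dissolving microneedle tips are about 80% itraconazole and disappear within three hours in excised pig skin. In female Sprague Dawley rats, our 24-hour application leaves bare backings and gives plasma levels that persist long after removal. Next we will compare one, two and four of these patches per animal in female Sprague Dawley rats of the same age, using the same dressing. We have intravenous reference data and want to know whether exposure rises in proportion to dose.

A hasty analysis would get the absorbed dose wrong by equating it with whatever is missing from the used patches. Some of that drug ends up on the dressing or skin surface, so base your answer on plasma.

Your application time can stay as it is. Tips this rich in poorly soluble drug cause trouble when a rat schedule is transferred to living minipigs, where they may stay attached for days and be peeled away undelivered. You are staying with the same strain, age, patch and dressing, for which you have already seen tip loss and lasting exposure.

1. Randomize the rats to the three dose groups, and press each patch in separately on comparable skin.
2. Remove all patches at 24 hours and inspect them as you normally do.
3. Follow your existing bleeding schedule until the terminal decline is well defined.
4. Divide each area under the plasma curve by the total loaded dose, then by the dose-normalized intravenous area, to obtain the fraction absorbed.
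5. Compare these fractions, with confidence intervals. Similar values across groups support dose proportionality.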